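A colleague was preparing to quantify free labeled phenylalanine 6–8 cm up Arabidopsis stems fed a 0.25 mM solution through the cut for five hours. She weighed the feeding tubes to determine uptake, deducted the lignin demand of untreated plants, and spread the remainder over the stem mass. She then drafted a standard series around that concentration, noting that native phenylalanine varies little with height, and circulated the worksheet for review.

The reviewer advised much lower standards: "Your remainder could exceed the real upper pool a hundredfold. Fed stems seem to consume phenylalanine faster than untreated ones, and missing label cannot be assumed to stay free. Native uniformity also says little about delivery. The lignifying base apparently takes up so much that tissue beyond 2 cm holds only a twentieth to a thirtieth of its labeled concentration. Assay the base, divide by twenty, and center your series there. That ratio is unconfirmed at your dose, so check it with consecutive segments first."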